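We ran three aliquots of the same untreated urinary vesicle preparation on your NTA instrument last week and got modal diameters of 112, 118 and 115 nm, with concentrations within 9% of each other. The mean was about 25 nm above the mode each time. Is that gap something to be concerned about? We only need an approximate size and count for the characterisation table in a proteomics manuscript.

No, that gap is normal. Vesicle size distributions have a tail of larger particles, which pulls the mean above the mode, and about 25 nm is unremarkable for a urinary preparation. Modes within 6 nm and concentrations within 9% are good repeatability for NTA, so there is no need to rerun anything.

For the manuscript, I would report the following:

1. Give the modal diameter as 115 ± 3 nm (mean ± SD of three aliquots), with the mean diameter of about 140 nm alongside it. Describe these as technical replicates of one preparation.
2. Give the average concentration in particles per mL to two significant figures, checking that the dilution factor has been applied exactly once. If you know the starting urine volume, add particles per mL of urine to help readers compare yields.
3. In the methods, state the instrument, software version, diluent, dilution, camera and detection settings, temperature, and number and length of videos. Most of these should be in the exported reports.

Use the word "particles" in the table, since NTA counts anything that scatters enough light and misses the smallest vesicles. An averaged size distribution in the supplement will show reviewers the tail at a glance. If you have a protein concentration from the proteomics work, particles per microgram is a useful purity figure to add at no extra cost.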